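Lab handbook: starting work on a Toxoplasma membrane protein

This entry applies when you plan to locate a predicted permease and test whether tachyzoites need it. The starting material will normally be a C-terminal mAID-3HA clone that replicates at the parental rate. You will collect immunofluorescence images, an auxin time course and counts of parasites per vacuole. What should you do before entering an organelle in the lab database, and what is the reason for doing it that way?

1. Build a separate small-epitope knock-in. A degron fusion can appear misplaced in parasites that replicate normally. One putative transporter marks the daughter inner membrane complex with 2xTy or 3xTy, but with mAID-3HA at the same terminus it builds up transiently near the nucleus without auxin.

   That observation is the reason for this procedure. It is qualitative, and its frequency among other proteins is unknown. Its cause isn't established either. The degron may interfere with processing and trafficking, or the epitope, untranslated region or parental strain may be responsible. A little correctly delivered protein might account for the normal growth.

2. Stain both lines together, without auxin, using a marker for the expected organelle. Add a long exposure, because that transporter's degron fusion shows at its destination only when overexposed.

3. Compare the same stages. Even the Ty-tagged transporter is near the nucleus in extracellular parasites, so mixing stages can mislead you.

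4. If the lines conflict, ask whether the small tag's location fits the depletion phenotype, which strengthens the case for it. Test another tag position if you remain unsure, since this protein is tagged too.

5. Validate depletion separately. Require normal untreated growth and shape, efficient degradation, rescue by a degron-free copy and agreement with an independent knockdown. A misplaced fusion can meet all of these and is worth keeping for its speed. Auxin removes that transporter within an hour, whereas U1 knockdown takes about a day.

6. For molecular measurements, prepare parental and degron parasites, each with and without auxin. Comparing only the untreated clone with its treated parent confounds strain and auxin effects.

7. Make the database entry. If the lines agree, record the shared location, noting that an artefact common to both tags is not excluded. Otherwise, record the small tag's location as provisional and list the validated degron clone for depletion.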